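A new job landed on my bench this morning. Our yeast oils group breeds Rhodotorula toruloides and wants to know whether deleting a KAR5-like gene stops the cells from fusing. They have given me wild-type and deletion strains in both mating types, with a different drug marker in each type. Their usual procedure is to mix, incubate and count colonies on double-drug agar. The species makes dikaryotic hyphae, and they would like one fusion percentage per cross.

A colony will tell me that two cells fused and that the product kept growing. This deletion could affect the second event alone. It is tempting to trust the dikaryon to carry both markers through, but Cryptococcus deneoformans makes dikaryons too. Its nuclei often join early, and one parent without KAR5 is enough to reduce colonies to a third or a quarter while cell fusion stays normal.

So I first need the timing in our strains. The textbook life cycle puts karyogamy late, which would favor normal counts, but the link between timing and recovery comes from just two species. I'll mark the parental nuclei in green and red and examine early products. Only a nucleus showing both colors counts, as a monokaryon could come from one parent growing alone.

If nuclei join early, I'll add plates with three to four times the cells. That factor is borrowed, so a pilot dilution series will have to correct it.

I'll run three crosses at once, with neither, one or both parents deleted. I shouldn't presume that one good copy is enough.

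For each, I'll divide double-drug colonies by drug-free colonies, with dilutions accounted for. Mutant frequency over wild-type frequency gives me R.

The percentage they actually want must come from the microscope. I'll label one parent's cytoplasm and count how many of about 100 pairs joined by conjugation tubes share the fluorescence. I'll start at 24 hours and check that this suits our wild type. Mutant fraction over wild-type fraction gives me F.

If F is low, I can report defective fusion. If only R is low, I'll report probable loss afterward and offer R/F as rough relative outgrowth, once I've checked that pairing is similar. I would then look for excess unfused nuclei and track individual products before saying that they arrest or die. Even then, the protein might have another role.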